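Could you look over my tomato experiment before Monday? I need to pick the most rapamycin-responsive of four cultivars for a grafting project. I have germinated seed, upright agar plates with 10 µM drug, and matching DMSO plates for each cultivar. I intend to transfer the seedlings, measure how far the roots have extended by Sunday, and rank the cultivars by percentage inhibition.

Sunday's ranking could make a responsive cultivar look indifferent. Rapamycin on agar can stop inhibiting roots within two days, perhaps by precipitating, and later growth then dilutes the effect. The evidence is slim and comes from Arabidopsis, so check the timing in tomato.

Dot each tip's position on Monday and every 24 hours afterwards. Divide each cultivar's mean daily extension on drug by its own DMSO extension for that day. If these ratios climb towards 1, rank all four over the same early days, before the climb.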